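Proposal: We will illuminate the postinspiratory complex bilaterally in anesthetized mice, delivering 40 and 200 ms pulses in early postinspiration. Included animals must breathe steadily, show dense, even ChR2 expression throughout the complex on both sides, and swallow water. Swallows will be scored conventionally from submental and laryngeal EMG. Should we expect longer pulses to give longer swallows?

Review: You are starting a coordinated act through virally labeled cells, and when too few are reached, muscles may fire without coordination. At this site, sparse, uneven expression can apparently yield a swallow mimic, with the laryngeal peak first and both bursts confined to the pulse and stretching with it. That could falsely suggest that light prolongs swallowing.

However, the concern rests on poor coverage, which your inclusion criteria exclude. Well-transfected mice stimulated in this phase are the standard conditions for evoking true, all-or-none swallows. Expect the submental peak to lead, activity to outlast the 40 ms pulse, and swallow duration to be about the same at both settings. Score them conventionally, as proposed.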